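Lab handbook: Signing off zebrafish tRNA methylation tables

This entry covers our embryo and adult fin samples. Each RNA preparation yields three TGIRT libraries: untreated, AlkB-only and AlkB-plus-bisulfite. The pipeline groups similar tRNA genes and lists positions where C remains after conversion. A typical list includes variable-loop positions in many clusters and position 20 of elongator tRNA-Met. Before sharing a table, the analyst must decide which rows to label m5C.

1. Flag rows where expressed genes mix C and T, as elongator Met does at 20. Modified U, probably acp3U, withstands AlkB and often sequences as C, reproducibly and regardless of spike-in conversion.
2. Assign reads to genes without using the flagged base, because miscalls imitate the C allele.
3. From AlkB-only reads, record the C-encoding share (f) and how frequently U members show C (e). Remeasure these for each experiment, since conditions affect e. For inseparable genes, inspect U-only clusters.
4. Consult the untreated library. AlkB-sensitive mismatches at C indicate possible m3C, a separate signal.
5. Require retention clearly above (1−f)·e, or retention in independently assigned C-gene reads. Uridine alone can supply that baseline, so simply dividing by f exaggerates it.
6. Distrust runs of C in stems outside established sites, and C at the 5′ end. These can reflect incomplete conversion and trimming of leading Ts, respectively.
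7. Remove failing position 20 rows and annotate them "likely misincorporation at modified U; acp3U unconfirmed". Never write "modified cytosine", because the signal may involve no cytosine at all.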